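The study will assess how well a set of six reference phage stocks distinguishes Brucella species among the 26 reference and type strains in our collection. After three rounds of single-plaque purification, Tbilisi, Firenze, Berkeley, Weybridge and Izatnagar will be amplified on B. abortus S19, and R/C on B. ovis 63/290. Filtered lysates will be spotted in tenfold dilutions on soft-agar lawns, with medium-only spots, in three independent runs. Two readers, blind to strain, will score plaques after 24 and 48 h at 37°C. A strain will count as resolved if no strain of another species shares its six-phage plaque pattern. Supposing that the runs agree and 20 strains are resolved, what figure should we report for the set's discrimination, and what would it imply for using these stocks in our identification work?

Let's start with what makes a hole in a lawn. A discrete plaque needs repeated rounds of infection, but concentrated lysate can also clear bacteria without the phage multiplying, as Tbilisi can on B. suis. If there were no productive infection, we would see clearing in the strongest spots that faded on dilution without breaking into plaques. Medium-only spots would miss this, but our dilution series exposes it, and we are scoring plaques. It should therefore contribute little to the patterns.

Next we ask whether our stocks behave like others bearing the same names. Plaque purification and growth on a particular host can select variants, and Berkeley, for example, is conventionally maintained on B. melitensis. A shift would have to turn a positive reaction into a negative one, or the reverse, to change a pattern. Even then, we are measuring the finished stocks directly against known strains, so our figure would hold for them. It would matter mainly if we borrowed another laboratory's typing table.

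Finally, what does uniqueness buy us? A species represented by one strain can count as resolved without revealing how much its field isolates vary. Rough variants, in particular, lose susceptibility to the smooth-specific phages and may gain it to R/C. That limits extrapolation, but leaves the count for this collection intact.

We should report 20 of 26 strains resolved, or 77%, for these stocks on this panel under these conditions. That is a proportion of strains, and should not be quoted as a proportion of species or as field accuracy. The stocks are useful for presumptive species identification against our own pattern table, with colony phase checked alongside. We should list the six unresolved strains and the species they confuse, and use molecular or biochemical identification for isolates giving shared, unfamiliar or wholly negative patterns.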